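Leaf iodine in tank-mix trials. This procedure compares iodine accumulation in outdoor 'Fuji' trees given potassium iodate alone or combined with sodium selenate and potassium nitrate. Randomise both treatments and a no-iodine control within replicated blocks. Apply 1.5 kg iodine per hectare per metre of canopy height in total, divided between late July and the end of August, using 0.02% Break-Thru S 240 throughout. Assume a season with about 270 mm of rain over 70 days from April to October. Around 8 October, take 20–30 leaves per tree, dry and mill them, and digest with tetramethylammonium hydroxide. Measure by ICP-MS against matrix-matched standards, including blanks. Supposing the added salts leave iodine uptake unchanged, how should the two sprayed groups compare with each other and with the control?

Let's start with how much iodine reaches the leaves. If we assume a canopy 2.5 m high, we apply about 3.75 kg per hectare. With roughly 2–3 tonnes of dry leaf intercepting a third to a half of that, we deposit around 400–900 mg per kg. Unsprayed leaves usually hold around 1 mg per kg or less, so we begin several hundred times above background.

Could we lose that by October? Iodate is soluble, and our rainfall averages about 1.3 mm a day, giving roughly 50 mm between the last spray and sampling. But it rains only about one day in three, while surfactant-assisted uptake gets under way within hours and continues over days. Some iodine will wash off, some may volatilise, and scorched tissue may be shed, although little leaves through the phloem. We would need to lose well over 99% to approach background. Even if we lose 90%, we keep roughly 40–90 mg per kg.

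We should also ask whether surface residue could distort the comparison, since no wash is specified and ICP-MS counts iodine both on and in the leaf. Both groups receive the same dose and surfactant, followed by more than five weeks of the same weather, which should remove much of the loose deposit. A large residue difference is therefore unlikely, although we should call the result total leaf iodine. The alkaline digestion keeps that iodine in solution, and we can dilute the sprayed samples into the calibration range.

So, with uptake unchanged, we expect the two sprayed groups to have similar leaf iodine, both far above the control. As a rough estimate, they should hold tens to a few hundred mg per kg dry weight, against around 1 mg per kg in the control, or a few if some spray drifts.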